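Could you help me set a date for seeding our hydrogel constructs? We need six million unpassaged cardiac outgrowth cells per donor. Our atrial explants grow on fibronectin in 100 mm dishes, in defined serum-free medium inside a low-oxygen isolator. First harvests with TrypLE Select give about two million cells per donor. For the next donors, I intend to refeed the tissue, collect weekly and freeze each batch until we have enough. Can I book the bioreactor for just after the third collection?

Reapply fibronectin immediately after every harvest, because your date depends on the later ones holding up. Gently rinse out the enzyme, cover each dish and its explants with about 5 mL of 10 µg/mL fibronectin in saline, and leave it for 30 minutes at 37°C before changing to complete medium. Supplementing the fresh medium with 10 µg/mL fibronectin is another option.

With refeeding alone, you can budget only the first two million cells. TrypLE appears to take the coating off, and defined medium may offer no substitute, so productive tissue can end up surrounded by empty plastic.

Hold the booking until you have run a pilot, since this problem is sparsely documented, may depend on the equipment, and has no established recovery figure. Allocate equal masses from several donors to refeeding, recoating and supplemented medium. Check for outward spreading, and harvest near confluence, roughly weekly or sooner. For each round, multiply the measured viable cells per milligram by your available tissue mass. Book after the round in which the running total, less freezing losses, exceeds six million.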